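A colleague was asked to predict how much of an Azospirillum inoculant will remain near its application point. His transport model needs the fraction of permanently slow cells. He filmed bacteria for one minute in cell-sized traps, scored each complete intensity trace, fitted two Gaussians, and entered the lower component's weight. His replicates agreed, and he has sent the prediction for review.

The model may strand too many bacteria. Trapped swimmers can enter temporary slow spells, which this input treats as permanent, and replication cannot expose that. Recompute motion as each sliding 5-second window's standard deviation divided by an empty trap's. Set a threshold between the windowed modes and count only cells that almost always remain below it, keeping time spent slow separate. Record longer, treating a still-falling fraction as an upper bound. Before rerunning the prediction, check that input by unconfined tracking, because slowness in traps does not establish slowness outside them.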